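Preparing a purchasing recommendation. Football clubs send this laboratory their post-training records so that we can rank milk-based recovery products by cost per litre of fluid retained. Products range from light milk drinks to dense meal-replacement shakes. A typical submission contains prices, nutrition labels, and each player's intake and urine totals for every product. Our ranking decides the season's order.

1. Request stool weights for each product. Dense shakes can be poorly absorbed after heavy training, even without known intolerance, so low urine output may conceal greater total loss.
2. Calculate litres retained as water drunk less urine, sweat, respiratory losses and 75–90% of stool mass. Only then divide price by retention, because missed losses make products look cheaper.
3. Withhold the ranking if it changes across that range.
4. If weights are missing, ask players about diarrhoea, quote costs as minimums and recommend retesting. The sparse evidence supports no blanket adjustment.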